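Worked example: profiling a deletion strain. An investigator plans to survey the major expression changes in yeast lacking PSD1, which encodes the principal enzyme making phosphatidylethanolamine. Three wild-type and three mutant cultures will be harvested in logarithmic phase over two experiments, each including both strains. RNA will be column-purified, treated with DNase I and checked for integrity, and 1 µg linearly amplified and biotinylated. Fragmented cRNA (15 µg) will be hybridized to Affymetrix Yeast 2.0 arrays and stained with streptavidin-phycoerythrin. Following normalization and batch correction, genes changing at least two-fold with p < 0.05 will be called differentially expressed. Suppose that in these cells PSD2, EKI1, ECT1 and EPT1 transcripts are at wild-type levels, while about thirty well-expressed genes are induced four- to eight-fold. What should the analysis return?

A four- to eight-fold induction corresponds to two to three log2 units, against a cutoff of one. For well-expressed genes, replicate scatter on these arrays is typically a few tenths of a unit, so three cultures per strain should be ample. Amplification biases largely cancel when the same transcript is compared between strains, and because both strains appear in each experiment, batch correction can preserve the genotype effect.

Arrays do compress ratios, and a two-fold cutoff could hide modest compensation in the alternative phosphatidylethanolamine pathways. Here, however, PSD2, EKI1, ECT1 and EPT1 are stipulated to be at wild-type levels, so there is no induction to miss. For the induced genes, compression would have to remove half to two-thirds of the log change. That might affect an occasional nearly saturated probe set, but is unlikely across the group. Thirty changing genes among nearly six thousand are also too few to distort normalization.

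The analysis should return all or nearly all of the roughly thirty genes as significantly induced, perhaps with somewhat understated fold changes. PSD1 itself should appear strongly reduced, with its signal near background, and few chance calls should pass both filters. PSD2, EKI1, ECT1 and EPT1 should have ratios near one and be absent from the list. This would correctly show no major transcriptional up-regulation of those genes, while leaving open whether flux through their pathways changes.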